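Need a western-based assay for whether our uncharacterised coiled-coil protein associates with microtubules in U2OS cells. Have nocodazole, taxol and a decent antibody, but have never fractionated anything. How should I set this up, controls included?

I'd extract live monolayers with detergent in a microtubule-stabilising buffer, then blot the soluble and retained fractions. A microtubule-associated protein usually follows tubulin, becoming more soluble with nocodazole. Taxol may increase retention, but it also displaces some genuine binders.

- Grow U2OS to about 80% confluence in six-wells. Treat for an hour with matched DMSO, 10 µM nocodazole or 1 µM taxol.
- Prepare 80 mM PIPES pH 6.8, 1 mM MgCl2, 1 mM EGTA and 10% glycerol. Keep buffer and plates at 37°C, since cold depolymerises microtubules.
- Rinse gently, then add 300 µl buffer containing 0.5% Triton X-100 and protease inhibitors for three minutes. Collect this soluble fraction into 100 µl of 4x sample buffer.
- Rinse once without detergent and scrape the remainder into 400 µl of 1x sample buffer. Shear the DNA, heat both fractions and load equal volumes, so each lane represents the same number of cells.

Include an unextracted well in 400 µl to check recovery. Probe for your protein, alpha-tubulin, GAPDH to confirm extraction, and lamin B1 or histone H3 to show that cells stayed attached. EML4 or MAP4 makes a good positive control for release by nocodazole. Avoid dynein, which nocodazole sends to the nuclear envelope, raising its retained signal. Calculate the percentage retained from unsaturated bands across three independent experiments, and confirm your band by siRNA if nobody has.

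Do a pilot with just the markers first. Tubulin should be split between fractions in DMSO, mostly soluble with nocodazole and mostly retained with taxol. If DMSO retains little, check temperature and work faster. If GAPDH stays behind, extract slightly longer.

The drug shift is your evidence, because coiled-coil proteins can also be insoluble through centrosomes, other structures or aggregation. If retention holds steady or rises with nocodazole, stain extracted coverslips with and without drug, since a gain elsewhere, such as the nuclear rim, can hide a loss from microtubules. If your protein is always soluble, weak binding may have been lost, so try co-sedimentation. Add taxol-stabilised microtubules to precleared lysate with 20 µM taxol and spin through a warm glycerol cushion at 100,000 g for 20 minutes, alongside a nocodazole control without taxol or added microtubules.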